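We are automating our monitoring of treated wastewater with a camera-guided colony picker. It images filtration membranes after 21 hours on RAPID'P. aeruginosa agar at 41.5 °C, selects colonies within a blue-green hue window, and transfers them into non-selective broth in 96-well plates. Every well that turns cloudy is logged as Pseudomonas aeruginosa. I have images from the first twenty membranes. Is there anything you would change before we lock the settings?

Widen the hue window to include brown and mixed shades. Most effluent P. aeruginosa are brown-tinged, whereas purely blue or green colonies are usually something else.

Then streak each pick directly on RAPID'P. aeruginosa agar for 21 ± 3 hours at 41.5 °C, logging only blue, green or brown regrowth. Your broth would rescue organisms that grow on the membrane but cannot grow on the agar. Expect roughly a quarter to fail, with very few true isolates lost. Evidence is limited, so check some passes and failures by MALDI-TOF using parallel non-selective cultures.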